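Three DNA variants are routinely used to decide whether Staphylococcus aureus CC398 is livestock-associated. They identify the farm lineage common in Europe and North America. A separate animal lineage in China lacks that signature and is labelled human, so livestock association is undercounted.

Blots of the enzyme PTEN have a comparable gap. After certain treatments, a common antibody barely detects the oxidised protein, probably because its binding site is hidden, and oxidation reads low. In each case, a test for one version is trusted to count every version.

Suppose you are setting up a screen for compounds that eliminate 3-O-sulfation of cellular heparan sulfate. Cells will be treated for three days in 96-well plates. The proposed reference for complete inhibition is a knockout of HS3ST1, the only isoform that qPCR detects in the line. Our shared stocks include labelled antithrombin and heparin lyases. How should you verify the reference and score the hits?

Antithrombin is the convenient choice, but it responds to only some 3-O-sulfated motifs. The others correspond to the overlooked lineage and the unseen PTEN. Your scale's zero would sit too high, and partial inhibitors would look complete. Hidden PTEN can be revealed by chemically reversing its oxidation, whereas here you need a different measurement.

Background antithrombin binding plus undetectable transcripts does not establish absence of 3-O-sulfate. About three-quarters of the measured total can persist, though this estimate is poorly replicated.

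1. Purify heparan sulfate from about four million parental and knockout cells each, with a carbon-13 recovery standard.
2. Add labelled 3-O-sulfated standards covering several motifs, digest with heparin lyases I and II, and add labelled disaccharide standards.
3. Derivatise with 2-aminoacridone and quantify disaccharides and tetrasaccharides by LC-MS/MS.
4. Analyse hits the same way, and claim inhibition only for the structures that fall.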